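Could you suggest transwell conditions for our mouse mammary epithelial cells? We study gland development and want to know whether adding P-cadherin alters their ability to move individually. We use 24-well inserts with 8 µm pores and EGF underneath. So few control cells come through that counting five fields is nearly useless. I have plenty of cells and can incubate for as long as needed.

The usual remedy is more cells for longer, but that lets adhesive cells anchor each other on top and can invert P-cadherin's apparent effect. Instead, load about 2 × 10⁴ per insert, use extra inserts and count every migrated cell. Fix as early as counts allow, before one doubling, checking before you swab that both lines remain mostly unclustered. Inversion is not established for your cells, so give companion inserts 2 × 10⁵ for an equal time. Report each density's P-cadherin-to-control ratio separately. If they diverge, the sparse ratio better answers your question.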